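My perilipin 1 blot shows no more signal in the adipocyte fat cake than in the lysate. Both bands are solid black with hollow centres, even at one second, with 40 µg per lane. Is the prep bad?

Your prep may be fine, but this blot can't tell you because it's saturated. Hollow centres typically mean that so much HRP has bound that it burns through the local substrate, so very different amounts look alike.

1. Rerun both samples at about 0.25, 1 and 4 µg. Perilipin 1 is very abundant in adipocytes, so overloading is the main problem.
2. Dilute the secondary about fivefold further, typically to between 1:20,000 and 1:50,000, and use standard ECL. If the bands still burn out, dilute the primary too.
3. Compare only unsaturated lanes where the signal falls in step with the loading. Fluorescent detection is a good alternative if you have it.

For a quick look today, wash the membrane and reimage immediately with a less sensitive substrate, though you'll need the rerun for numbers.

At equal protein loading, the fat cake should be clearly enriched. Check loading with a total protein stain, since actin and GAPDH should be depleted. Probe separate 10 to 20 µg lanes for GAPDH and calnexin to judge carryover, expecting a little ER.

If there's still no enrichment, lipid may be inflating your protein assay, so precipitate with cold acetone, redissolve in SDS and measure again. If contaminant markers remain strong, homogenize more thoroughly and refloat twice, because intact adipocytes float too.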